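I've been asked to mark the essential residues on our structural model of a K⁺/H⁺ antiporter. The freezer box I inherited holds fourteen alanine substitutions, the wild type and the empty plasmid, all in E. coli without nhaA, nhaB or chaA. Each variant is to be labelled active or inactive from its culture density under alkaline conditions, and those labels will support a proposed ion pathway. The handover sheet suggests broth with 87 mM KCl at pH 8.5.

Those conditions could make me label dispensable residues essential, because even working antiporters may fail to rescue at pH 8.5. Simply lowering it to 8.0 won't do, since the added potassium would let inactive variants grow.

I'll therefore leave out KCl, hold pH 8.0 with 100 mM HEPES–Tris, and take OD600 at 24 hours to catch slow starters. Support for this recipe is slim, so I need to see wild type grow and empty plasmid fail. Before colouring the model, I'll retry nongrowers with KCl beside the controls, as a substitution might merely weaken potassium binding.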